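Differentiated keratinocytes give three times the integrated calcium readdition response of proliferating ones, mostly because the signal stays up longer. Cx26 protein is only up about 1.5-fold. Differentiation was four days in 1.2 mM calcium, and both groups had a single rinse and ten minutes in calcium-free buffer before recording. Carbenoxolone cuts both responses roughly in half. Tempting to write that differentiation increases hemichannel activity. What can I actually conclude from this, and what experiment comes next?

You can conclude that differentiated cells have a larger, longer readdition response that is partly carbenoxolone-sensitive, but not yet that hemichannel activity increases. In keratinocytes, much of the area can come from a delayed wave, possibly store release, which too little calcium beforehand can abolish. One rinse leaves more calcium behind from 1.2 mM medium, so perhaps only your differentiated cells kept that wave.

Halving both responses means the resistant component also tripled, and carbenoxolone has other targets. A longer signal could also reflect slower clearance or more store-operated entry. The Cx26 result settles little, since total protein doesn't measure open surface channels.

I'd go in this order:

1. Equalize the starting conditions. Give both groups three rinses in the same buffer, with about 60 µM calcium and no EGTA. The threshold may vary, so also try 20 and 100 µM, scoring the early spike and late wave separately.
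2. Run the key experiment, Cx26 knockdown versus control siRNA in both states, measuring readdition and dye uptake (such as DAPI) in parallel. Confirm knockdown on day four, use uptake slopes, and exclude dead cells. Include dye uptake at normal calcium as your baseline.
3. If the gap survives knockdown, test store release with thapsigargin pretreatment and store-operated entry with an Orai inhibitor, and compare clearance by removing calcium at the peak and fitting the decay. Differentiation also raises other connexins, including Cx30.

Greater low-calcium dye uptake in differentiated cells, lost with knockdown, would support your claim. For now, write that "under these conditions, differentiated cells had a larger integrated calcium readdition response, mainly because it lasted longer."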